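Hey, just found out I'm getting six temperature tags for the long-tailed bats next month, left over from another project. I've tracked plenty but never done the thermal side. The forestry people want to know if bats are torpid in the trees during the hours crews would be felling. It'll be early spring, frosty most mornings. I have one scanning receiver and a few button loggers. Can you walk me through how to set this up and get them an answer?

On frosty spring mornings they'll very likely be torpid, and on cold days some may stay that way throughout the shift. I'd log all six bats for the life of the tags and report torpor hour by hour against air temperature.

First check the tags' age, pulse rates and calibration sheets, because stored batteries run down. Calibrate each in a stirred water bath (a chilly bin will do) at 5°C steps from near zero to 40°C, timing pulses against a good thermometer once they settle. Make sure your receiver logs pulse interval, including the slow pulses of a cold tag. If it doesn't, record the audio or time 20 pulses by hand every 15 minutes.

Check that your permit covers the work, and catch on mild evenings. Keep tag plus glue under 5% of body mass, with the sensor against clipped skin between the shoulder blades. With one receiver, two batches of three are easier to cover. Find the roosts early each morning, park the receiver where it hears the most bats, and log each every five to ten minutes. Tag frequencies can shift in the cold, so check the tuning at dawn. Hang one button logger in the shade and the others in similar cavities, with clocks matched.

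Drop the first day and score torpor as skin below 28°C, checking whether 25 or 30°C changes the story. Avoid basing the cutoff on a bat's most common or pre-emergence reading, since in this weather both can be cold and you'd miss torpor. If you need individual cutoffs, a rough rule is each bat's 80th percentile of all readings minus 3°C, but only if that percentile is truly warm (about 32–37°C). Mark time below 20°C separately, since those bats will be slow to get moving. A shed tag looks just like torpor, so trust a long cold stretch only if the bat later rewarms or moves. Treat gaps as unknown.

Give the foresters the percentage of monitored bat-days with torpor in each working hour, showing individual bats and separating cold from mild days. Explain that six bats can show the risk but can't establish a safe felling window. Even warm bats may stay inside a falling tree, so roost protection and pre-felling checks still apply.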